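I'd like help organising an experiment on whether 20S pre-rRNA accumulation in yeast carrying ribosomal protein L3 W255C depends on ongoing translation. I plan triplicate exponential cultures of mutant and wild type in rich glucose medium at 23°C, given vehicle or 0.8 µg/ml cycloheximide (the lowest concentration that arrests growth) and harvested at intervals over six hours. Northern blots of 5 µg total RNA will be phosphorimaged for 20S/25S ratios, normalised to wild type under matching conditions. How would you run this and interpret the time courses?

Within minutes of meeting cycloheximide, your cells will slow elongation and hold ribosomes on their messages. Could the drug also change 20S through some unrelated action? That would have to affect the mutant preferentially to survive your matched normalisation, and at this low dose of a well-defined ribosome inhibitor it is unlikely. Growth arrest need not mean complete translational arrest, though, so check methionine incorporation in both strains.

As the cells run short of new ribosomal proteins, they will also make less precursor. Meanwhile, existing 20S can mature or decay, and stable 25S persists as a sound denominator. The treated wild type helps account for this reduced supply, although pools with different lifetimes will drain differently. This limits the mechanism you can infer, but it is still a consequence of inhibiting translation.

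I would run your design, splitting each culture at an OD600 of about 0.2 and sampling at 0, 15, 30, 60, 120, 240 and 360 minutes. Dilute vehicle cultures with 23°C medium as needed to keep them exponential, and collect and freeze cells quickly without a glucose-free wash. Plot the raw 20S/25S ratios beside the normalised values, since a faint wild-type band can destabilise the latter.

If the mutant's excess falls towards wild type with drug but persists with vehicle, conclude that maintaining the accumulation depends on ongoing translation. A persistent excess despite verified inhibition means the existing pool does not need it. Claiming that inhibition restores 20S processing would additionally require a pulse-chase showing conversion to 18S.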